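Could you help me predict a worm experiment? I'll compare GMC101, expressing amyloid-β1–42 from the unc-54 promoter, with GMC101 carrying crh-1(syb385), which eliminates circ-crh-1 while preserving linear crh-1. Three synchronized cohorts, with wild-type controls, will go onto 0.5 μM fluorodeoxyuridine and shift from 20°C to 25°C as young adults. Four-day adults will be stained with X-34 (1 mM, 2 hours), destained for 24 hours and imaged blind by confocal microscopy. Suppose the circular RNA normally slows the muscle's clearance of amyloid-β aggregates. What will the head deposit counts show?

X-34 fluoresces when bound to amyloid-like β-sheet structure, so the count reports fibrillar deposits that are large and bright enough to resolve. It does not measure soluble peptide. If the circular RNA slows clearance, removing it should speed clearance and leave fewer deposits, provided production is similar.

Lower transcription of the transgene could give the same result even if clearance were unaffected. Because aggregation depends steeply on concentration, a drop of a few tens of percent might suffice. However, the allele preserves linear crh-1, which encodes the transcription factor, and both strains carry the same transgene. There is no particular reason to expect weaker unc-54 promoter activity. Measuring amyloid-β mRNA would support the interpretation, but this possibility does not alter the prediction.

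Staining could also mislead. Retained dye in the pharynx and autofluorescence can resemble deposits, but the long destain reduces free dye, and wild-type heads show what appears without amyloid-β. GMC101 becomes paralysed at 25°C, so sicker animals might ingest less dye or die before imaging, narrowing the difference. Reversing it would require severe understaining or loss of the most affected controls. Two hours at 1 mM is a generous exposure, so some compression is more plausible than reversal, and recording deaths will show whether selection was substantial.

The expected result is fewer X-34-positive head deposits in GMC101 carrying crh-1(syb385) than in GMC101, with essentially none in wild type. The reduction should be partial, since peptide production continues, and its size cannot be predicted from the information given. This would be consistent with faster clearance, although counts at one age cannot by themselves distinguish faster removal from slower formation.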